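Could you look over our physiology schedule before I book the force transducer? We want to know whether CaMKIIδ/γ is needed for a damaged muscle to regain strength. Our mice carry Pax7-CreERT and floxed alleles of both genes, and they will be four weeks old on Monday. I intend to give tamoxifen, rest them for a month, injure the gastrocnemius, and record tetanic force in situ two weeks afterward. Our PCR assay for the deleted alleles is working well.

That schedule could show normal strength and lead you to dismiss a kinase that was still present when repair began. CaMKII can last at least three months in quiescent satellite cells after its genes are excised, and the existing fibers keep intact genes. Extending the rest is therefore unreliable. You need a preliminary round of repair, in which division dilutes the protein and fibers are rebuilt with knockout nuclei.

Put every genotype, including Cre-only controls, through these steps.

1. Dose with tamoxifen for six days running, then once a week until week 8.
2. Inject the gastrocnemius with cardiotoxin at week 8, and let it regenerate for eight weeks.
3. At week 16, isolate myoblasts from that muscle in a separate cohort and compare CaMKII with controls by western blot. This decides whether you proceed, since PCR cannot show protein loss. If a band remains, look for unrecombined cells and fibroblast contamination.
4. Differentiate some of those myoblasts and count nuclei per myotube. Deficient cells should manage two or three nuclei but seldom form large myotubes, which a fusion index can hide.
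5. Use that cohort to record baseline force, fiber size and Pax7-positive cell numbers too, so that you can recognize deficits left by the first repair.
6. With depletion confirmed, injure the same muscle again in the remaining animals.
7. Record force 14 days later, then measure fiber area across whole sections.

Plan for fibers only about 10 to 15 percent smaller. Six to eight mice per group is a starting point for histology, but force needs its own pilot. The evidence for persistence is preliminary, and shorter schedules have not been directly compared, so rely on your blot.

Finally, both fibers and stem cells will carry the deletion by the second injury. Weakness would therefore not establish a defect specific to stem cells.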